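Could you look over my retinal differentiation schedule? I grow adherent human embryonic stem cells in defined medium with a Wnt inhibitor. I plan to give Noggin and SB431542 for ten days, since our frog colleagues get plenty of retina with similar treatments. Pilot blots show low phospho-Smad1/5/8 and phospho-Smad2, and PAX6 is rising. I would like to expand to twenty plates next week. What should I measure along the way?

Before expanding, find out whether SB431542 is helping. Dual blockade promotes retina in frog caps, but in cultures like yours it can repress eye-field genes and favor other forebrain identities. PAX6 cannot distinguish those outcomes.

1. Compare neither reagent, Noggin alone, SB431542 alone and both, keeping Wnt inhibition constant. Noggin with versus without SB431542 is the deciding comparison. Even restricting SB431542 to the first four days can impair eye-field expression.

2. Measure RAX, SIX6 and FOXG1, then score retinal tissue formation. Expand whichever condition makes retina best.

3. Blot both phospho-Smads in every arm. Divide each phospho-Smad/loading ratio by its control ratio, checking that total Smads hold steady. Noggin and truncated type II BMP receptor can both suppress Smad2 in frog caps, so omitting SB431542 does not guarantee selectivity.

4. To claim a BMP-only effect, reduce Noggin until phospho-Smad2 lies within control variation. There may be no effective dose that qualifies.

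The human evidence is narrow and transcript-based, and other labs report mixed outcomes, so repeat this across independent differentiations of your line.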